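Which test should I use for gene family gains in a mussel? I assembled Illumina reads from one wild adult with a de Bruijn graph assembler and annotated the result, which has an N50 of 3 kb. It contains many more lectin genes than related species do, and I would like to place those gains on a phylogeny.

Verify the counts first. When a heterozygous assembly shatters, which one small setting change can cause, redundant fragments can lengthen it by half while real sequence disappears. Your gains could be alleles.

Estimate haploid size and heterozygosity from read k-mers. Reassemble at neighbouring settings, map the reads back, remove duplicates, and calculate SNPs per base. Choose a contiguous assembly matching both estimates, then compare lectin regions against it. Extra length with reduced depth and heterozygosity suggests separated alleles, while the reverse suggests merged paralogs. Resolve those regions before testing gains.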